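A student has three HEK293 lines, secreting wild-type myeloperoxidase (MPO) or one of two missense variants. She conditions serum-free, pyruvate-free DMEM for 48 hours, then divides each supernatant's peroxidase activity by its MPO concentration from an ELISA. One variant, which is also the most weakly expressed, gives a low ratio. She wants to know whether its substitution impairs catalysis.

**What would most people try first, and why does it mislead?**
They would compare the ratios directly. However, peroxide in the medium permanently inactivates MPO, unequally between lines, and the ELISA still counts it.

**What should she change?**
She should condition in complete medium with catalase, renewed daily and titrated from 0.5 µM until every line's ratio plateaus. Only differences that persist suggest impaired catalysis.

**How should she assay the harvests?**
She should add 50 nM catalase at collection, immunocapture MPO, and wash before adding TMB, because catalase consumes the assay's peroxide.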